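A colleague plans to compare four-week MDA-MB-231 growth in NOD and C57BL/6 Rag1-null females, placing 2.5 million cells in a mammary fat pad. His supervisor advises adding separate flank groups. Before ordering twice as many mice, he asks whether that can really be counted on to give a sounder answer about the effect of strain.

Yes. Under these conditions, the fat pad alone shows no detectable strain difference, while flank tumors grow larger in NOD. His original plan would invite the false conclusion that strain is irrelevant. Sex or surgery might contribute to that contrast, so a matched experiment need not reproduce it exactly, but it will test strain at each location.

He should retain the fat pad, where a stromal gene effect can appear despite a negative flank result. Order all four groups, match sex, procedure and analgesia, test the strain-by-site interaction, and attach any null to its site.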